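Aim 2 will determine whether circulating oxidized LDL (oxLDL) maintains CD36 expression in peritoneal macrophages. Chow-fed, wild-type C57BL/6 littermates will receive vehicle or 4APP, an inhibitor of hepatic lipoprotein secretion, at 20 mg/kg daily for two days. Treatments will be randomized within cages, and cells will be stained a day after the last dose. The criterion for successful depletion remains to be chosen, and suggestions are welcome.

Review: Cage effects are the customary objection to such work, but randomizing within cages deals with them. My concern is that the intervention restricts the supply of a substrate, while the aim concerns a product made from it afterwards. With conversion left uncontrolled, a smaller supply can coexist with the same amount of product.

The substrate here is LDL, and these mice go on oxidizing it. Expect LDL to halve and oxidation per unit to roughly double. This could not be deduced from the drug's action, has no known cause and rests on limited data, but it implies little change in oxLDL. A cholesterol criterion would be met regardless, and steady CD36 would be counted against the hypothesis.

Please define success as reduced oxLDL per mL of plasma, with the cutoff derived from assay precision and variation among vehicle animals. Specify immediate addition of EDTA and antioxidants, followed by immunoassay of equal volumes for oxidized phospholipids (E06) and apolipoprotein B, with native and oxidized LDL standards. Keep cholesterol solely as evidence of drug action. Since wild types may well fail this test, budget for mice lacking the oxidase Nox2, so that oxidation is curtailed along with supply, and give each genotype its own drug and vehicle arms.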